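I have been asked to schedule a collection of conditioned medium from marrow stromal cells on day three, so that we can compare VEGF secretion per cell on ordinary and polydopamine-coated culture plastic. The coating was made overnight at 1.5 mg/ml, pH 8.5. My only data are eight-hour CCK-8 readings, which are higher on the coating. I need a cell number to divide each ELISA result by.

I should measure DNA in the harvested wells and normalize to those counts. The eight-hour advantage reflects attachment. Contact with polydopamine also slows division, even though the free material does not, so I expect the signal to drop below the plastic control over 24–72 hours. That would mean fewer cells, each with normal metabolic activity. Carrying the early reading forward would inflate my denominator and understate secretion on the coating. Laboratories disagree about this slowdown, so I will first check CCK-8 against DNA at 8, 24, 48 and 72 hours.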